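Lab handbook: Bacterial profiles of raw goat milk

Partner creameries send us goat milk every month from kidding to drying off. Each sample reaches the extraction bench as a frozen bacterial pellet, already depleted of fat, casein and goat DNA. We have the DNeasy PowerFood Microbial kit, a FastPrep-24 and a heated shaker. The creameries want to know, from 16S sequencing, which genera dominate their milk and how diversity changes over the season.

Digest the pellets before bead-beating. In cow milk, even vigorous beating alone gives smaller shares of Staphylococcus and Streptococcus and lower Shannon diversity, although amplicon yield looks just as good. Results differ between labs, and goat milk needs its own validation, so complete steps 7 and 8 before routine work.

1. Resuspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme at a final 25 µg/mL. The published lysozyme dose is ambiguous, so record this reading and keep it fixed.
2. Incubate for 30 minutes at 37 °C and 350 rpm. This probably weakens walls that would survive the beads.
3. Add 10 µL proteinase K at 12.5 mg/mL to digest proteins, and incubate for 30 minutes at 55 °C and 350 rpm. Hour-long incubations add little.
4. Heat for 10 minutes at 70 °C and transfer to a PowerBead tube.
5. Beat at the validated setting, icing for one minute halfway if beating hard. Beads remain necessary because they favour different organisms from enzymes.
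6. Complete the column purification, since column-free extraction can give much less amplicon from low-count milk. Apply 35 µL PCR-grade water, wait one minute at room temperature and spin for one minute at 13,000 × g.
7. To validate the setting, compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s, changing nothing else. Use a whole-cell mock community containing staphylococci, streptococci, Gram-negatives and Corynebacterium. Choose the result closest to its known composition, because harder is not necessarily more accurate.
8. To check the digestion, extract replicate portions of one goat milk with and without it. Compare genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Omit it only if differences stay within replicate variation.
9. Use the fewest first-stage PCR cycles that reliably amplify the lowest-count samples, because extra cycles reduce apparent diversity.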